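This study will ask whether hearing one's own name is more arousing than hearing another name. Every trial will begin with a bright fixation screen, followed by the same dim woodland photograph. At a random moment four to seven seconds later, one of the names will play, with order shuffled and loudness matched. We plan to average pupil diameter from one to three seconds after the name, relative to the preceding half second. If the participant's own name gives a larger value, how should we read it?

Pupil recordings combine a response to picture onset with responses to later events. When different kinds of picture follow a brighter screen, they can produce different transients within the first second, which a late average misses. Here the picture is identical on every trial, and the name arrives unpredictably, seconds afterwards. The onset response therefore cannot differ systematically between conditions.

We will subtract the pre-name baseline, average the planned window and compare conditions within participants. We will read a reliably larger value as greater dilation to one's own name, consistent with greater arousal.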